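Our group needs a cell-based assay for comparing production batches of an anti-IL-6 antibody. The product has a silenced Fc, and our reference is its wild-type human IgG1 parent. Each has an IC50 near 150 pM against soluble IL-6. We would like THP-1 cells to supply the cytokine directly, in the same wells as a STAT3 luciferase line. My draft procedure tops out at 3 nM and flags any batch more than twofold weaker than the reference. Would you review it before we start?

Reset the expected IC50 of your product to roughly 1.5 nM, and leave the parent's near 150 pM. Cytokine that is continually secreted next to its target cells seems to take more antibody to block. The parent can make up for this by docking on the producers' CD64, although you should not expect it to surpass its soluble potency. Your product cannot dock, so the draft could cut off its curve and flag perfectly good batches. Use a qualified batch of the silenced product as your reference.

Develop the assay in this order.

1. Establish both baselines on your luciferase line by preincubating antibody with THP-1 conditioned medium.
2. Allow 5-20 times baseline for the product, currently 0.75-3 nM.
3. Begin 100-fold above that upper estimate, at 300 nM, and prepare twelve threefold dilutions.
4. Treat THP-1 cells with 10 ng/mL IFNγ overnight and verify surface CD64. Seed 250,000 with 20,000 reporters per well in 96-well plates, and add 8 µg/mL R848 at the same time as antibody.
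5. Set the reading time to the signal maximum without antibody, searching around 16 hours. Confirm that the signal depends on IL-6, since other cytokines also activate STAT3.
6. Accept four-parameter fits only when both plateaus are defined. Average the log IC50s from separate runs, and record each molecule's change from baseline along with the product-to-parent ratio.
7. Use your matched pair to verify that the Fc affects potency in co-culture but not in conditioned medium. Measure IL-6 mRNA in case production changes. If CD64 explains the gap, blocking it should weaken the parent toward the product's value.

Set acceptance limits only after these pilots. The tenfold estimate is borrowed from thin evidence on IL-23, and its explanation is not proven. Human IgG in the medium could reduce the parent's advantage, and that advantage does not establish better performance in patients.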